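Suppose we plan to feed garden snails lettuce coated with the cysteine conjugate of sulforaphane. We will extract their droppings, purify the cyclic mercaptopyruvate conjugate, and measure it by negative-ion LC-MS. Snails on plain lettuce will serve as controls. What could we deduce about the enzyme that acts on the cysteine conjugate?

Work backward from the vial. The purified 4-hydroxy compound lacks the cysteine nitrogen, which suggests transamination. But the vial reflects both metabolism and handling. In flea beetle fecal extracts, a 4-amino analogue keeps that nitrogen and partly becomes the hydroxy compound during purification, to an unmeasured extent. Isolation therefore cannot establish transamination.

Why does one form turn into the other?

The mechanism is unsettled. A hydroxyl may replace the amino group without any enzyme.

Snails need their own check, which follows from the masses. An amino group is 0.984 Da lighter than a hydroxyl, so search crude extracts and controls for m/z 295.025, eluting before 296.009 on reversed phase. If it appears, feed the [¹³C₃,¹⁵N]cysteine conjugate. Keeping the nitrogen adds four daltons and losing it adds three. Both products reach m/z 299, so distinguish them by retention time. Reinject any isolated amino fraction over time to see whether hydroxy rises as amino falls.

Then try testing whether tissue extracts need a keto acid or oxygen, although some oxidations need no oxygen. Keep both transamination and amino-group oxidation as candidates until an assay separates them.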